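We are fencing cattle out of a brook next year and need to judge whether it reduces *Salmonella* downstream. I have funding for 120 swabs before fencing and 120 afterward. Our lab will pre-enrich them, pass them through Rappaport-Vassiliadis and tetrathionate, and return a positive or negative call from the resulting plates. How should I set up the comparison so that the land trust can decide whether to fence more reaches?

First secure the negative calls. Both broths can miss culturable *Salmonella* for months at a stretch, which could imitate or conceal a fencing benefit.

From the first baseline swab onward, have the lab also plate each pre-enrichment directly on XLT-4. Count a confirmed isolate from any route as positive, and accept "not detected" only if every route fails. Match calendar months and culture routes across both periods. The benefit is not well established across sites, so calculate the fencing effect with and without positives found only by direct plating.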